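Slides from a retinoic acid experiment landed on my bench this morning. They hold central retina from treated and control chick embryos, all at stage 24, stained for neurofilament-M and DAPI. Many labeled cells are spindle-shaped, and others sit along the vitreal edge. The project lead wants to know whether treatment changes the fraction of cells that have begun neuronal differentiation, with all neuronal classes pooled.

A count hurriedly narrowed to ganglion cells would omit cells that belong in this answer. I know neurofilament-M causes trouble in young chick retina when it is taken as proof of ganglion identity, because precursors of the other neuronal classes switch it on for a while too. For a question about ganglion fate at this stage, I would score Islet1-positive cells without Prox1.

Here the request pools all classes. A labeled amacrine or photoreceptor precursor is a legitimate member of the numerator, so the existing stain suits the job. Stage 24 is also well beyond the period before optic cup formation, when dividing cells express neurofilament-M as well.

I will score coded slides at the same distance from the optic nerve head, including labeled cell bodies of every shape and depth. Dividing by the DAPI nuclei in those fields will give one fraction per embryo for the treatment comparison. The figure will describe these cells as neurofilament-M-positive neuronal precursors and young neurons, and I can start counting today.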